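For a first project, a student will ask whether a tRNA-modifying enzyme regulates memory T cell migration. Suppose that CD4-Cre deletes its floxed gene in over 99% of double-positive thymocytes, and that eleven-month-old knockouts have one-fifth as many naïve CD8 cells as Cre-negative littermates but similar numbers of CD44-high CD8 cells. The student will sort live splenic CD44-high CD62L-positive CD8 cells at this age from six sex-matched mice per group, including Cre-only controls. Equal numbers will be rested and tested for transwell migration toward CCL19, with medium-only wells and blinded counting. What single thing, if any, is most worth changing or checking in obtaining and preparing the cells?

I need the sorted cells to differ in the enzyme while otherwise being reasonably comparable. Cre-only controls cover Cre toxicity, and sorting on CD62L limits differences in central versus effector memory composition. Resting allows recovery from sorting, while equal inputs, medium-only wells and blinding cover the main assay artifacts. The gate will include virtual memory cells, which affects what I call the population but still permits a migration comparison.

What bothers me is that naïve cells are down fivefold while CD44-high numbers are normal. Perhaps memory cells don't need the enzyme, and lymphopenia drives deleted cells into that compartment. But the naïve deficit suggests that deletion imposes a substantial cost on production or survival, so any cell that escaped it could have an advantage. The 99% figure describes thymocytes, before that selection has acted in the periphery.

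Could so few escapees matter? A hundredfold expansion takes only about seven doublings, and these mice have had eleven months with spare room in the T cell compartment. Homeostatic proliferation also produces precisely the CD44-high CD62L-positive phenotype being sorted. Mature CD8 cells have largely shut off CD4-Cre, so I can't count on later deletion. The knockout sample could therefore consist largely of cells with a functional gene. Normal migration would then say nothing about the enzyme, and altered migration might reflect proliferative history. Six mice would not protect against this, because the same selection would operate in each.

I can't tell from the counts whether escapees have taken over, but the risk is serious enough to make this the one check. I would have the student measure the intact floxed allele by quantitative genomic PCR in an aliquot of each mouse's sorted cells, relative to Cre-negative cells, and interpret migration as a knockout phenotype only where that population remains predominantly deleted.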